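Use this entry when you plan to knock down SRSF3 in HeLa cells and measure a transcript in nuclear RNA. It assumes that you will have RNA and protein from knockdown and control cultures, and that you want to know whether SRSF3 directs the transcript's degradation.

1. Blot RBM7, ZCCHC8 and MTR4 alongside SRSF3. The knockdown also lowers this exosome adaptor, NEXT, which may indirectly stabilize even transcripts that SRSF3 binds.
2. Measure nuclear proEXT1, a NEXT substrate, to assess function. Include knockdown of the exosome subunit RRP40 to show that you can detect impaired decay.
3. Interpret as usual if that control raises proEXT1 and SRSF3 knockdown changes neither proEXT1 nor the subunits.
4. Otherwise, either route could explain a rise. Report both direct and indirect action as possible until a test sparing NEXT separates them.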